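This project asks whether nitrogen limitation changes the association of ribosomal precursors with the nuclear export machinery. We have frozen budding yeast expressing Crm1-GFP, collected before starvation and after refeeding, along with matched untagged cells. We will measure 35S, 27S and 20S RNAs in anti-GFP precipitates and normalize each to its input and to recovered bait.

The natural first choice is Tris/acetate/magnesium/Triton buffer, which serves assembly factors well. However, it can erase all Crm1 pre-ribosome signals, including 35S, hiding any nutritional effect. Binding and washes will therefore use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors. This should recover all three precursors without supplementary Ran. Because supporting evidence is thin, we will first compare both formulations using one extract from growing cells.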